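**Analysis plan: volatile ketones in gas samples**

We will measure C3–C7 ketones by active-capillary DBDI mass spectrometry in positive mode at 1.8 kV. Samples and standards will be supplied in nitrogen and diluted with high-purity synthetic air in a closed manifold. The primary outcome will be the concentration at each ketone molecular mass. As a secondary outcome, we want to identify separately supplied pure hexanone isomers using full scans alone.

The two outcomes require different carriers. Used straight from the cylinder, very dry air would turn these ketones mostly into fragments, undermining quantitation from MH⁺.

**Concentrations.** We will bubble 850 sccm of carrier through pure water, within about 1100 sccm overall, and equilibrate for a minimum of 8 minutes. Blanks, standards and samples will share one humidity. Precision will be measured with replicates, because the size of any improvement cannot be assumed.

**System check.** We will scan a blank and 2-hexanone from m/z 10 in humid, settled dry, and then humid carrier, changing nothing else. MH⁺ at m/z 101 should yield reversibly to m/z 45 and 55. Survival of m/z 101 in dry gas will prompt a search for residual water.

**Identities.** Each pure isomer will be run in dry carrier and matched to our own dry references, accepting lower total signal and loss of the molecular ion. Because this approach is unproven for mixtures, we will restrict it to single compounds and report all concentrations from humid runs.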